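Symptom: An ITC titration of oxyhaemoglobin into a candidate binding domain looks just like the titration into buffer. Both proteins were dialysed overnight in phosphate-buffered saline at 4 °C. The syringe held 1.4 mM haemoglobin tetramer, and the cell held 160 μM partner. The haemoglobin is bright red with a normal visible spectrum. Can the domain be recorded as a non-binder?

Treat this result as inconclusive. Millimolar oxyhaemoglobin left overnight without reductant can lose binding even in the cold, probably because autoxidation damages surface residues. The spectrum reports only on the haem.

Dialyse fresh samples of both proteins in buffer containing fresh 1 mM β-mercaptoethanol, then repeat the titration and blank. Adding reductant afterwards may not help. Alternatively, especially for disulphide-dependent partners, gel-filter both without reductant and promptly inject 600–800 μM partner into 20–40 μM haemoglobin. Evidence for this effect is limited, so test a known binder against old and protected haemoglobin.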